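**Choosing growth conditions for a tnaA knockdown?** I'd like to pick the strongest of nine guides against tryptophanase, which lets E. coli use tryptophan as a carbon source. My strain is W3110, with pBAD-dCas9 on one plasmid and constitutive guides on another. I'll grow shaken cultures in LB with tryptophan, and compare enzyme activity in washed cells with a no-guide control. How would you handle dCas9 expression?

**Best answer.** Whatever you add to switch on dCas9 will also be in the denominator of every comparison. If it moves that reference the way a guide would, part of the real effect can disappear. Embryologists face this with dextran, a supposedly passive tracer that for unknown reasons builds up at the spindle in worm embryos. Normalizing to it can cancel a protein's true accumulation.

You would ordinarily add 0.2% arabinose, but that dose keeps the glucuronide-utilization enzyme GusA low, probably via catabolite repression. Tryptophanase is well known to be catabolite-sensitive, so I'd suspect the same here. With the control near your detection limit, you couldn't tell the best guide from an average one.

I'd make zero arabinose the starting condition. Leaky pBAD expression can deliver around 100-fold knockdown of gusA from a single p15A plasmid, though that doesn't guarantee enough in your two-plasmid strain. Pilot two or three guides that bind the non-template strand in the first 500 or so coding bases. If they sharply reduce activity, screen all nine that way, however faint dCas9 looks on a Western. If they're all weak, step arabinose up from very low concentrations, using only doses at which the no-guide strain keeps its activity.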